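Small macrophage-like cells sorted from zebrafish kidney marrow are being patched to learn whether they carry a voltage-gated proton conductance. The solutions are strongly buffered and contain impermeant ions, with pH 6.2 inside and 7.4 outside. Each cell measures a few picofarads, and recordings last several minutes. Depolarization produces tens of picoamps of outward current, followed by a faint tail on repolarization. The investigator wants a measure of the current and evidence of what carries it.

Use individually leak-subtracted ramps, and identify the current by pH-dependent gating and a reference blocker.

The reason follows from the recorded sum, I = gH(V − EH) + gL·V, where gH is open proton conductance and gL is leak reversing at zero. Setting I to zero gives Vrev = EH·gH/(gH + gL). Here EH is about −70 mV, so residual leak equal to gH halves the apparent reversal. Genuine currents then fail a Nernst test.

Below threshold, gH vanishes and leak stands alone. At very positive voltages, both opening and driving force are large. One sweep can visit both regions without lingering: hold at −80 mV and ramp from −60 to +150 mV in two seconds. Fit aV + b between −60 and −30 mV, subtract it throughout, and read near +145 mV.

External acidification should reversibly reduce this remainder and raise threshold about 40 mV per unit. Apply 200 µM ClGBI last.

These settings, and the expected block of roughly three quarters, come from one mouse tumor model. Verify the linear subthreshold window in fish cells, and check blocker sensitivity on the expressed fish channel.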